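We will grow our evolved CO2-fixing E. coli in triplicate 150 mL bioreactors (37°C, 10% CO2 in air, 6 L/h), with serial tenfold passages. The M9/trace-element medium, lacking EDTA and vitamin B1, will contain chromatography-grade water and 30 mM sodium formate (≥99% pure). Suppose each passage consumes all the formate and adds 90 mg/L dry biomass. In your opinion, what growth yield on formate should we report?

The yield belongs to formate only if stray organics contribute little biomass. At roughly 48% carbon, 90 mg/L of cells contains 43 mg/L of carbon, or 3.6 mM, and growing it heterotrophically would take about 200 mg/L of a sugar-like substrate. Sodium formate at 30 mM is 2.04 g/L, so its impurities total at most 20 mg/L. Even if all were good substrates, they would support only about 10 mg/L of cells, and they are more probably water and inorganic salts. Chromatography-grade water contributes well under 1 mg/L, EDTA and thiamine are absent, and inoculum organics fall tenfold with each passage.

The gas is another possible source. A passage of roughly three days uses about 430 L, which at a generous 1 mg/m³ of organic carbon delivers 0.4 mg, against 6.5 mg of new biomass carbon per vessel. Little of that would be both captured and usable. Contaminants therefore cannot plausibly explain most of the growth.

Formate could also disappear without being metabolised, but near pH 7 less than 0.1% is volatile formic acid, so stripping is negligible. The amounts are consistent with biological use: reducing 3.6 mM of CO2 to biomass takes about 7.5 mM of formate, leaving roughly 22 mM for respiration to supply ATP. The gas provides about 25 mmol of CO2 and 45 mmol of oxygen per hour, far more than is needed for the 4.5 mmol of formate in the whole vessel.

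The yield to report is 0.090 g/L divided by 0.030 mol/L, or about 3.0 g dry biomass per mole of formate, equivalent to 0.067 g per gram of formate ion. This takes 30 mM as the concentration after inoculation and the biomass gain as referred to the starting volume, so that neither inoculum dilution nor evaporation enters the ratio.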